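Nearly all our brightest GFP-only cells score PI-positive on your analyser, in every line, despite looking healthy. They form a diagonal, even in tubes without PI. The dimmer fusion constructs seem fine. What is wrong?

This is almost certainly GFP spilling into the PI detector. A diagonal without PI can't be PI uptake, and spillover scales with brightness, which is why the dimmer fusions look fine.

Set up compensation with these controls:

- Use untransfected, unstained cells as the negative.
- Use your brightest GFP-only cells, without PI, as the GFP control.
- Use untransfected cells with PI as the PI control, killing half at 65°C for 5 to 10 minutes and mixing them back.

First lower the GFP voltage until the brightest cells are on scale, because saturated events can't be compensated. Then calculate compensation and apply it to every sample, including the fusions, at the same voltages. Without PI, bright and negative cells should now have the same median in the PI channel. The bright cells will still fan out, so use that tube to set the dead gate.

If the spread hides real death, read PI off a 561 nm laser if available, or switch to DAPI on violet or TO-PRO-3 on red.

Your existing files can probably be rescued by compensating with the no-PI tubes, provided the settings match and GFP was on scale.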